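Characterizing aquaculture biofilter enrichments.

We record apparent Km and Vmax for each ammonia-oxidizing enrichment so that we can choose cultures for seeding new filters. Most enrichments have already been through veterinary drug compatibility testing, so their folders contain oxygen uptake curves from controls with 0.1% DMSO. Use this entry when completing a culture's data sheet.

1. Take data sheet values from solvent-free curves. In ammonia-oxidizing bacteria, 0.1% DMSO can cut both constants by roughly 10% to a third despite unchanged growth.
2. Test each enrichment, because reports conflict and cover few species. Nitrosospira multiformis looks more vulnerable than Nitrosomonas europaea, and mixed communities may differ.
3. Halve four independent washed cultures and run saturation curves with and without DMSO, so that pairing separates solvent effects from culture differences.
4. Accept old controls only when the 95% intervals for both parameters' paired ratios meet your tolerance, since good fits can conceal bias.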